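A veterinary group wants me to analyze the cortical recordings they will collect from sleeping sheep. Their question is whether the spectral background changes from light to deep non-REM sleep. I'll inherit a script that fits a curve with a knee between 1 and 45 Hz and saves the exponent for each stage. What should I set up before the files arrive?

I need to save more than that exponent. In human intracranial sleep data it can stay level while the fitted knee drops, so I should check for that in sheep.

I'll add knee frequency, k^(1/χ), using knee parameter k and exponent χ, plus a straight-line fit. If the line has the lower BIC, I'll use its exponent. Otherwise I'll compare knees, claiming a shift only with low-frequency plateaus and matching upper slopes, and describing the knee and both slopes if those are lacking. The group will get knee frequency together with both exponents.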